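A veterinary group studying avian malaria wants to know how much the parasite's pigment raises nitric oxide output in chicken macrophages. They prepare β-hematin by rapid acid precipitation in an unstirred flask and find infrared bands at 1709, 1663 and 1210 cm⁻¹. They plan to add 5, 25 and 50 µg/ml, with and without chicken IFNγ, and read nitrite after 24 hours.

Question 1. Why might this powder mislead them?

Those bands appear at any crystal size, and their procedure favors aggregates of crystallites up to about ten times smaller than the parasite's. In a mouse macrophage line, these are more potent per microgram, boosting IFNγ-induced nitric oxide about threefold against twofold for parasite-sized synthetic crystals. Chicken cells need their own comparison.

Question 2. What should they change first?

They should control crystal growth. That means stirring while the hemin dissolves and while propionic acid is dripped in over 20 minutes to about pH 4, then leaving it still at 70°C for 18 hours. Each washed batch must show sharp diffraction peaks and uniform 0.8–1.0 µm crystals in scanning electron micrographs. Rescaling by surface area is no substitute, because the response changes far less than size does.

Question 3. Would the original powder necessarily overestimate real pigment?

No. Natural pigment has bound lipids and can be more stimulatory, although that evidence is narrow and lacks size measurements. They should test natural and validated synthetic pigment together in chicken cells, with heme content matched.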